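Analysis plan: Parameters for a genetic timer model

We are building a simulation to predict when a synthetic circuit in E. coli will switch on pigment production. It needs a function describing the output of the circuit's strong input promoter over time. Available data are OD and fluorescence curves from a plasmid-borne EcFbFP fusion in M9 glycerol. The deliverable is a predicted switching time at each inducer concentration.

Ordinarily, the input function would be fitted to fluorescence/OD, but that could build a false shutdown into every prediction. EcFbFP can fade in these conditions while the promoter stays constant, owing partly to degradation and possibly to limited flavin.

We will first collect aerobic iLOV and GFP curves with matching promoter, vector, host, medium and induction. After subtracting the ratio for nonexpressing cells, we will compare exponential-phase slopes of ln(fluorescence/OD). The model will include declining promoter output only if GFP confirms it. This also tests our strain, since existing evidence covers just one.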